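Does an unchanged total mean that nothing responded? In bacterial biofilm assays, stain from the bottom of a well is dissolved together with stain from a ring at the air surface. Respiration without oxygen can build up the bottom layer, yet an enlarged ring can conceal the gain. In general, the smaller a component's starting share, the less its response moves the total.

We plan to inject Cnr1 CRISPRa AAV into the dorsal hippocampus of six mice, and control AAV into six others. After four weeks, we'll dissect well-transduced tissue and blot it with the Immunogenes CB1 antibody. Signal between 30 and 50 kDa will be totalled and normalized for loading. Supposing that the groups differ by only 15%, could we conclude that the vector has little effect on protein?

That window merges two signals, just as the solvent does. A heavy 33 kDa band stands in for the ring, and a faint 45 kDa band for the bottom layer. A small overall difference could therefore lead us to abandon a working vector.

CRISPRa can raise the upper band selectively, by two- to fivefold in culture and somewhat under twofold in hippocampus, leaving the lower one essentially unchanged. Near-doubling of a band holding a fifth of the signal adds less than 20% to the total. Knockout validation offers no protection against this. Since other labs' findings are mixed, check it in our tissue.

1. Designate the 45 kDa band as primary before blotting.
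2. Confirm both bands' linear ranges by serial dilution.
3. Report each normalized band relative to its own control mean.
4. Consult mRNA and a second antibody or slice recordings before rejecting the vector.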